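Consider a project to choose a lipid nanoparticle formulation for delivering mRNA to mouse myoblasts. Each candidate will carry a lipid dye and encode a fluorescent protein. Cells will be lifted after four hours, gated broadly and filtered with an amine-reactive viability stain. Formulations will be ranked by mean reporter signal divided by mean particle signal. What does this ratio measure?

A mean blends every population in the gate. In HeLa, lipid nanoparticles generate membrane-damaged, low-forward-scatter cells with nearly normal particle signal but almost no early reporter, maybe owing to reduced translation or escape. About half pass eFluor 450.

Suppose myoblasts respond similarly, and such cells make up a fraction w of the "live" gate. With background-subtracted intact-cell signals R for reporter and U for uptake, mean reporter becomes (1 − w)R while mean uptake stays near U. Hence

measured ratio ≈ (1 − w)R/U.

Two equally efficient formulations would then rank differently whenever they differed in damage, and the viability stain would understate that difference.

To find out whether w matters here, compare treated and untreated scatter, and back-gate particle-positive, reporter-negative "live" events. Stain split, unfixed aliquots with your dye and with propidium iodide/Annexin V, which reveals the entire damaged population in HeLa. Use parallel wells with unlabelled particles and non-fluorescent cargo if channels conflict.

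If no low-scatter population emerges and both stains agree, use the original ratio. If not, recalculate it first for stain-negative, main-population cells, and report each formulation's damage alongside.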